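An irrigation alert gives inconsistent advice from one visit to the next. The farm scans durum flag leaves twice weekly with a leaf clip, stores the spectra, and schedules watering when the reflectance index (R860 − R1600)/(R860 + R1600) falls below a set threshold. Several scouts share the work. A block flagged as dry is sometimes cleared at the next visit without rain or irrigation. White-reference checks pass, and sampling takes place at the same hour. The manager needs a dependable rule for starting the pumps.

Such readings can arise when one scout clips the top of the blade and another clips the bottom. The bottom gives higher near-infrared and lower 1600 nm reflectance, which can lift a dry block over the threshold. This probably reflects leaf construction or dry matter. In the strong water bands near 1400 and 1900 nm, it is the top that seems wetter.

**Confirm the cause.** Scan the same leaves both ways in watered and dry blocks. Test the paired index differences, and compare their size with the unexplained jumps.

**Repair the rule.** Specify one face and reset the threshold using only that face. Alternatively, fit the PROSPECT leaf model to the stored spectra and base a new threshold on equivalent water thickness, which is not expected to shift detectably with face. Avoid subtracting a single offset, since the gap can depend on water supply.

**Verify the repair.** These patterns are not established for every variety or stage. Repeat the paired test on the new measure, and check it against (fresh mass − dry mass)/area.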